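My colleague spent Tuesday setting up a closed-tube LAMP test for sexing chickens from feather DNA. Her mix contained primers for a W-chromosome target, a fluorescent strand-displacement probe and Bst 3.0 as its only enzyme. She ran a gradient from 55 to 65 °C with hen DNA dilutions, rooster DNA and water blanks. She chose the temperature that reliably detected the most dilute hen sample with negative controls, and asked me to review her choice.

Her procedure is sound. I would request a cooler scan if the signal depended on a moderately heat-tolerant nuclease in the same tube. Such an enzyme cuts many reporters from little amplicon, so protecting it can justify running below LAMP's customary temperatures.

Her only enzyme is the polymerase, and the probe lights up through strand displacement as product accumulates. There is no cleavage activity to protect. She should keep the selected temperature and move on to routine validation, comparing her calls with an established PCR on feathers from birds of known sex.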